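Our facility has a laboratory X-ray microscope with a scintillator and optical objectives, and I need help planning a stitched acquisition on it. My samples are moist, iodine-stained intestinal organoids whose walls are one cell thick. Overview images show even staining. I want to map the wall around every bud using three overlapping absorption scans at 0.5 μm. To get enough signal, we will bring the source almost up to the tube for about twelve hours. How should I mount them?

Wrap the tube in a few layers of reflective Mylar. Even with optical magnification, your organoids spend hours beside the source, where radiant heat can blur and distort their walls. Neither waiting beforehand nor registration afterwards solves that.

First set them in just-melted cocoa butter in a 4 mm straw. This crystalline fat still images smoothly at 0.5 μm, although strong phase contrast might reveal texture. Cover all three fields with film, secure it outside them, check rotational clearance and equilibrate. Support for shielding is only qualitative, so test a spare wrapped, then bare.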